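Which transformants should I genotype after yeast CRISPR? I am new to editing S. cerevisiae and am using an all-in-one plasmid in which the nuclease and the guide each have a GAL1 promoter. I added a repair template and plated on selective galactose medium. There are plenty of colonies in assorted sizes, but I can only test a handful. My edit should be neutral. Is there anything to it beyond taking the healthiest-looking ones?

Take the small, well-isolated colonies and skip the large ones. Two GAL1 promoters on one plasmid can recombine, which tends to produce big colonies with little editing. The likely reason is that these cells keep the marker but lose working CRISPR machinery, while cells that really cut and repair are held back. That applies to neutral edits too.

Allow four to five days at 30°C, then test eight to twelve small colonies using PCR primers beyond the template's arms, and sequence the positives. If your vector is untested, include several large colonies to check the pattern.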